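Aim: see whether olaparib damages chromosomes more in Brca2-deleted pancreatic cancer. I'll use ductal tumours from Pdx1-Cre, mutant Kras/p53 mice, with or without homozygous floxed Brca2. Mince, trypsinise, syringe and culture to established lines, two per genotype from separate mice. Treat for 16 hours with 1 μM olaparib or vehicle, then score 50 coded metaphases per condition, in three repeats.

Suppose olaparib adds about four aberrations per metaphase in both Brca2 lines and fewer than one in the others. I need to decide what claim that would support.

Mincing and trypsinising release fibroblasts as well as cancer cells, and plastic supports both, so the lines could be stromal. However, Pdx1-Cre acts in the pancreatic epithelium, leaving fibroblasts with functional Brca2. Stromal overgrowth would therefore erase the difference, and is hard to reconcile with four added aberrations per metaphase. Both control lines would have to be largely fibroblastic to distort the comparison, which is unlikely because Kras/p53 tumour cells usually outgrow stroma during establishment. PCR for the recombined alleles would confirm their identity.

Trypsin and syringe shear act many divisions before treatment, while solvent, mitotic arrest and spreading are shared with the vehicle controls, so none should create a genotype-specific drug effect. Olaparib itself also delays damaged cells in G2, keeping some out of the spreads, but this would tend to understate the difference.

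The result would support the claim that 16 hours of 1 μM olaparib induces substantially more chromosome aberrations in these Brca2-deleted pancreatic cancer lines than in their Brca2-intact counterparts, consistent with defective homologous recombination. Agreement between independently derived lines makes a clonal quirk unlikely. Selective killing and tumour response in vivo would be separate claims needing their own experiments.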